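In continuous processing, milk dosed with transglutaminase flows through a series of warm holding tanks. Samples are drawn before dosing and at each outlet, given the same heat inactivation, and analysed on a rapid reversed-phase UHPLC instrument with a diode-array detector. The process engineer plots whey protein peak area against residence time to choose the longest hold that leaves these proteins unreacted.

A level or rising curve cannot justify that choice. Cross-linked products accumulate during holding and probably share retention times with whey proteins, so the signal can climb while monomers are depleted. A faster instrument still separates by hydrophobicity and offers no guarantee against this.

Examine each time point by non-reducing SDS-PAGE, which resolves proteins by size, alongside enzyme-free milk with the same thermal history. Quantify whey monomer bands against standards, and plot the treated-to-control ratio against time. Select the hold from this second curve, allowing for its measurement uncertainty.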